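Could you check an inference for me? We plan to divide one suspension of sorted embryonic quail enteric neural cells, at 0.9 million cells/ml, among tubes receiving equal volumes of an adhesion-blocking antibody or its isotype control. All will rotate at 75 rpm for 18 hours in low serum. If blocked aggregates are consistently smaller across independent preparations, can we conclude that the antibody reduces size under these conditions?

You're reading a treatment effect from the size of something that assembles in a crowded suspension. Crowding can itself reduce size, possibly because many clusters start together, use up the free material and then merge poorly. In these cells, despite self-limiting growth, diameter falls at densities beyond about 0.5 million cells/ml, and number should rise faster than input.

To masquerade as an antibody effect, however, starting density would have to differ between your arms. Yours come from one suspension and are diluted equally. Both may give smaller aggregates than a sparse culture would, but that cannot by itself separate them.

So yes, the conclusion would hold. Run the tubes as planned, compare diameters within each preparation, and report the reduction as the antibody's effect under your stated conditions.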